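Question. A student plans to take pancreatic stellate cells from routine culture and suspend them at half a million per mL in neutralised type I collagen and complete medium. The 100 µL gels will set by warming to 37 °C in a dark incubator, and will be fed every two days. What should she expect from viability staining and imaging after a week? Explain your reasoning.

Model answer. A material solidifies around living cells before their behaviour is scored, so we should ask whether that process could leave its mark on them. Preparation can do so, as when sealing a recording pipette onto a cultured neuron leaves some neighbours unusually excitable for minutes.

Stellate cells have a known weakness during embedding. In gelatin methacryloyl, the photoinitiator LAP and 405 nm light can kill them, probably through radicals, leaving round cells that look quiescent. Pretreatment with N-acetylcysteine reduces that loss.

That injury requires an illuminated initiator. Here, collagen assembles into fibrils on warming, with no initiator, lamp or radical reaction. She should embed the cells as planned, without pretreatment, and expect mostly living cells that extend processes into the collagen.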